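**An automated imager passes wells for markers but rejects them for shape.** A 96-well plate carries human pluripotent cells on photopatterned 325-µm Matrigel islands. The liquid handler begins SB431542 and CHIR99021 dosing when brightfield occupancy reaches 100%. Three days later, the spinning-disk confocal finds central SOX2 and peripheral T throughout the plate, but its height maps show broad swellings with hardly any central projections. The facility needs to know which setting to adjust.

Reset the dosing trigger so that induction begins when most islands are at least about half occupied and still show uncovered matrix. Waiting for 100% mostly produces domes. Because domes usually retain central SOX2 and peripheral T, passing the marker check does not validate the trigger. Keep a separate side-view check for a localized projection on a flat base.

The best occupancy is not well established. Try triggers near 50%, 70% and 90% against the current setting, and select by the frequency and height of protrusions on day three.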